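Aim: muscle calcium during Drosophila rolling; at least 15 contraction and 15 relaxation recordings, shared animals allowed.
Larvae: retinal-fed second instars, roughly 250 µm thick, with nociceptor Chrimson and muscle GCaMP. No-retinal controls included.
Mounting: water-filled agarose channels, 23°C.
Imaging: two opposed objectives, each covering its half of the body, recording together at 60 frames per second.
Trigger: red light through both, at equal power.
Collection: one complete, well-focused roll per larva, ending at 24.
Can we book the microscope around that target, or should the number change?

Whether 24 is enough depends on what one roll gives you. A rolling larva holds a bend while its body rotates, so muscles shorten as they pass into the concave side and lengthen as they leave it. Those transitions happen on opposite faces of the animal. If you could see only the nearer face, a roll might supply just contraction or just relaxation, depending on its direction relative to the bend. You would then need at least 30 larvae, and more if they favored one direction, however good each movie looked.

Your opposed objectives remove that problem. Both halves are recorded together, so muscles entering the bend are visible in one view while those leaving it are visible in the other. Reversing the roll only swaps which objective sees which. Since animals may count toward both sets, each complete roll can supply one recording of each kind. Equal red illumination gives little reason to expect a directional bias, and the count would survive one anyway.

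Depth could undermine this if one objective had to see through the entire larva, but each covers about 125 µm of a fairly translucent animal, and the body wall muscles lie close beneath the cuticle. Sixty frames per second should give dozens of frames over a roll lasting around a second, which is adequate for GCaMP kinetics. The imaging light may itself excite Chrimson somewhat, but your aim concerns calcium during rolling and does not depend on the latency from the red pulse. The no-retinal animals cover responses to light or confinement alone.

Some larvae will fail to roll or will drift out of focus, but your stopping rule counts only complete, well-focused rolls, so those failures don't eat into the total. You should finish with about 24 recordings of each kind, leaving room to lose nine of either during muscle tracking and still meet the aim. Book the microscope around 24.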